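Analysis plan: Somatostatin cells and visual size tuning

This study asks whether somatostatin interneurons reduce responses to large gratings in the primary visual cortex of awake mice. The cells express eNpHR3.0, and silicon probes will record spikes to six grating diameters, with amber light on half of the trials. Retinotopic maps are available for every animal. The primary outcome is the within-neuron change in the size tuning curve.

Interpretation will depend first on exposure history. Excessive interneuron suppression, even during calibration, can eliminate sensory responses and leave cortex irreversibly bursty. A paired comparison would then contrast two abnormal conditions and could underestimate the effect.

Eligible sessions must therefore include a reference recording made before any optogenetic light. Intensity will be increased from a low level, using brief pulses during a gray screen, and fixed at the first clear elevation of spontaneous firing. Because irradiance does not measure suppression, we will report 100 × (on − off)/off. The provisional target of 25–100% comes from auditory cortex and needs recalibration here.

The risk has no established threshold, and laboratories differ in what they see with bright light. The analyst will therefore check light-off firing rate, burstiness, and grating responses at three points: before calibration, immediately afterward, and at session end. Sessions with persistent shifts will be reported separately, with nulls labeled unresolved.

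For stable sessions, tuning curves will be compared after subtracting each condition's own baseline. Unchanged tuning under partial suppression will not exclude a contribution.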